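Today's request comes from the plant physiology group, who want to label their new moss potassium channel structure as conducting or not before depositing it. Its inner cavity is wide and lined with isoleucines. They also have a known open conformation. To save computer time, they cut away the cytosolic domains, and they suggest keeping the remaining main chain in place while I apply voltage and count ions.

Keeping the main chain in place could decide the answer for me. Such a cavity may shut by drying, which can take a slight inward shift of the helices that side-chain motion cannot supply. I will hold both conformations only for a 50 ns filling period, then free the whole protein for at least 200 ns at zero voltage, until hydration and helix spacing stop drifting. The voltage replicas will also be unrestrained. A non-conducting label requires much less water and current than the open conformation, and it will apply to the relaxed model, which I will report separately.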